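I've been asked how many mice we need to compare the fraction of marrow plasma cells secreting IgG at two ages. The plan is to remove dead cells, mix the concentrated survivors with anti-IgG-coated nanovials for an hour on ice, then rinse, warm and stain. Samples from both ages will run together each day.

Day-to-day drift is the obvious worry, but running both ages together covers that. What bothers me is crediting a lasting mark to whatever sits beside it. Such marks can outstay or leave their source, and so exaggerate its presence. Fungal nuclei stay bright after a tagged protein is destroyed, because its fluorescent tag survives.

My mark is captured IgG, which could come from any cell in the loading tube. Human plasma cells release enough on ice to label their neighbours, and I suspect mouse cells do too. Extra mice would only make an inflated fraction more precise.

So I'll pilot first, with and without unconjugated anti-mouse IgG at about 25 µg/mL, added to the cells before the nanovials. I'll rinse it out cold, then collect for about 30 minutes at 37 °C, since longer risks saturation. Nanovials holding IgM cells should dim while the bright population remains. If so, I'll calculate mouse numbers from the variation among blocked samples.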